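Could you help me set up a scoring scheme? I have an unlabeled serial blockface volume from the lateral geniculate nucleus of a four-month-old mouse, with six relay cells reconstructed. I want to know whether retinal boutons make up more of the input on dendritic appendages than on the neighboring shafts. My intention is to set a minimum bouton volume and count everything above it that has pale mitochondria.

Interneuron dendritic terminals, or F2 boutons, both make and receive synapses, and that lets you recognize them when appearance fails. In tissue like yours their volumes overlap those of retinal boutons, and some have pale mitochondria. Your cutoff could admit them while discarding many small pale boutons.

1. Drop the minimum volume and list all pale or ambiguous boutons at both locations.
2. Inspect each through its full depth, and move any that sends and receives synapses to the F2 tally.
3. To avoid counting adhesion junctions, require parallel membranes with vesicles docked on the sending side across at least two adjacent sections.
4. Keep truncated boutons with no visible input unresolved.

Findings vary among laboratories, so measure the effect locally. For fully contained boutons on triad-bearing dendrites, compare the pallor-only retinal fraction with the fraction after an independent scorer reassigns those receiving synapses. If that would alter your appendage-versus-shaft conclusion, try tracing the survivors to their parent processes and excluding any from interneuron dendrites. Base the final contrast on screened boutons, described as putatively retinal.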